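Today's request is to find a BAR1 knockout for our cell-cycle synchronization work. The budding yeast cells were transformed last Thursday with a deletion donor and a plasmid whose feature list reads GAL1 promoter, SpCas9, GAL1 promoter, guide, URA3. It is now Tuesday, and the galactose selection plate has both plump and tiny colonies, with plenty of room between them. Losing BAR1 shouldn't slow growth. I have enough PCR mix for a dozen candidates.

GAL1 appears twice in that feature list. The two copies can recombine, likely leaving a plasmid that still supplies URA3 but no longer cuts. Cells carrying it would escape the strain of editing and grow plump with BAR1 untouched, so choosing the healthiest-looking colonies would waste much of my mix. I'll spend it on the tiny ones. A true knockout can be tiny simply from making Cas9 and mending the break. That only improves my odds, so I still need a clean PCR from outside the donor arms, followed by sequencing.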